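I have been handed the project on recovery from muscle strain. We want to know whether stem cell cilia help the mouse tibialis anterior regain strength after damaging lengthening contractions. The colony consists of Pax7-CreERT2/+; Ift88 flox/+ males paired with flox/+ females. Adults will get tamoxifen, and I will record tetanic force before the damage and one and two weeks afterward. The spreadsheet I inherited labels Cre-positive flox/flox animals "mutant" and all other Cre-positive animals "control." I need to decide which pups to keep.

First I should work out who those controls are. This cross makes two thirds of them flox/+, so tamoxifen will leave their muscle stem cells with one Ift88 copy. That alone can reduce ciliation and regeneration, which makes them a partial-loss group.

How much would that cost me? The measured gap is the true gap times (1 − ph), where p is their share of the controls and h is their fraction of the knockout deficit. If I suppose h is 0.5, I lose a third of my signal.

So I will keep Cre-positive +/+ littermates as my only controls and give them tamoxifen too. They make up one pup in eight, as do the knockouts, so ten of each means breeding about eighty.

The evidence on heterozygotes is thin, and applying it to strain injury is an extrapolation. I will keep some as a third group and estimate h as (control − heterozygote)/(control − knockout), using force relative to each mouse's baseline. They will stay separate even if their deficit is not significant.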